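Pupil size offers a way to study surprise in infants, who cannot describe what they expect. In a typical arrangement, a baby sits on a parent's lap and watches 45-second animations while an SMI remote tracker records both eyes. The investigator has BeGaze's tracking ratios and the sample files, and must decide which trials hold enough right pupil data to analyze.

Calculate coverage directly from the right eye's raw samples. Before filling or smoothing gaps, count the samples that have a positive diameter and carry no blink label. Dividing by the sampling rate gives measured seconds, and dividing again by 45 gives coverage.

The tracking ratio cannot replace this count, because it deducts nothing for blinks, and SMI's detector appears to put no ceiling on their duration. A fist held over one eye for fifteen seconds could thus remove a third of that eye's data while barely affecting the rating.

Also find the longest blink in every trial. A true blink takes a fraction of a second, so exclusion above 5,000 ms is a lenient first rule. Use it alongside coverage, since many brief losses can deplete a trial. Screen baselines more strictly, as their errors affect the whole corrected response.

How large the discrepancy usually is in infants is uncertain. Plot coverage against the ratio, examine both eyes' labeled traces in discrepant trials, and tune the limits to your recordings.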